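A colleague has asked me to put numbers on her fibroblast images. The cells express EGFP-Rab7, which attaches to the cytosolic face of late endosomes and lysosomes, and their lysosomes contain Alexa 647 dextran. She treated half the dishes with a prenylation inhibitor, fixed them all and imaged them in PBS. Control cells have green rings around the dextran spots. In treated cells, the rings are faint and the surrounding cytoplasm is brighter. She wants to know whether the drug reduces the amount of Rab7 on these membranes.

Most people would start by comparing ring brightness with cytoplasmic brightness, and I only need to ask whether faint green really means less protein. It might not if I were following EGFP into the lysosomal interior, as with a receptor sorted into intraluminal vesicles. There the tag can be quenched and may stay dark after fixation, so I'd permeabilize at neutral pH first.

These rings, though, come from EGFP on the outside of the organelle, facing neutral cytosol in life and buffer afterwards. Luminal acid doesn't reach that pool. The ordinary ratio will do, and I see no reason to request detergent-treated samples.

I'll segment the dextran spots, draw a narrow band around each, and sample nearby cytoplasm that is free of vesicles. After subtracting background, I'll divide mean band intensity by mean cytoplasmic intensity for each cell. Then I'll compare treated and control dishes at matched settings and similar expression levels. If the ratio falls, I'll report reduced membrane association of EGFP-Rab7.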